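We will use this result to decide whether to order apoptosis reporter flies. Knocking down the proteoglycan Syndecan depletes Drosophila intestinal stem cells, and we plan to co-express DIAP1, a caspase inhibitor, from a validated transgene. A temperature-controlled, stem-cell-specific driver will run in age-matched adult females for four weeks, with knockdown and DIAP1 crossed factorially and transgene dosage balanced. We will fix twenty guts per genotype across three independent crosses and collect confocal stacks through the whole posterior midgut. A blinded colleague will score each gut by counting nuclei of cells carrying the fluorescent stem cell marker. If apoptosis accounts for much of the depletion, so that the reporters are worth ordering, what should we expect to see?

DIAP1 restrains the initiator caspase Dronc and the effectors DrICE and Dcp-1. If Syndecan knockdown removes stem cells mainly by activating those enzymes, cells that also receive DIAP1 should persist and be counted. Dying cells are cleared quickly from the gut, so a snapshot could easily miss the deaths themselves, but counting survivors after four weeks captures the accumulated difference.

We could see a false rescue if adding a second transgene diluted the driver and weakened the knockdown. Balanced dosage deals with that, because the compared flies place the same demand on the driver. DIAP1 might also raise stem cell numbers independently of Syndecan. The factorial crosses measure that effect directly, letting us ask whether knockdown removes a smaller proportion of cells when DIAP1 is present.

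Counting could mislead us if stem cells were unevenly distributed, or if rescued cells changed size or brightness. However, stacks through the whole posterior midgut avoid the choice of fields, and counting nuclei in marked cells depends much less on morphology than measuring fluorescent area would. Twenty guts per genotype from three crosses, matched for age and sex and scored blind, should reveal the large effect we care about.

Some protected cells might still differentiate or leave the epithelium, and caspase inhibition may be incomplete. Those possibilities make full restoration too demanding an expectation. Still, the transgene is validated and shares its driver with the knockdown, so protection should reach the right cells at the right time.

If apoptosis accounts for much of the depletion, we can be fairly confident of seeing clearly more marked cells with knockdown plus DIAP1 than with knockdown alone, closing a substantial part of the gap to the DIAP1-only control. That result would justify ordering the reporters, whereas similar proportional depletion with and without DIAP1 would give us little reason to buy them. We can set up the crosses as designed and let that comparison decide the order.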